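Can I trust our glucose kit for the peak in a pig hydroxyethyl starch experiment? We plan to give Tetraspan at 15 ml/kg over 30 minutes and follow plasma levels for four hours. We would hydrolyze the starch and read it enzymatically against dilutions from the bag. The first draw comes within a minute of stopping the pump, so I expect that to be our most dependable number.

No. By that draw, metabolism has had half an hour to work, and your kit can already read around 20% below a total-glucose assay. The gap is still there at four hours. The kit detects only unsubstituted glucose, and the pig probably clears lightly substituted starch first, while the pump is running. Don't assume that any post-infusion sample matches the bag. The o-toluidine assay picks up substituted glucose as well, so chemically it ought to be more accurate. Use it on the hydrolysates from every draw, especially the peak.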